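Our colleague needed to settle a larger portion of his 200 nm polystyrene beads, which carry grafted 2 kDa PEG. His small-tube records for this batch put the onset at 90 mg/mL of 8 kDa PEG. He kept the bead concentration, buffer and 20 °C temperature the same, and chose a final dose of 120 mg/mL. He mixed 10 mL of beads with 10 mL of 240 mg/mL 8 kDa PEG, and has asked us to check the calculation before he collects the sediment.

The calculation is sound, and he can go ahead. Doses for grafted beads are badly underestimated when a threshold for 100 kDa PEG is scaled to short chains, which can need 40–50 times as much by mass. His threshold was measured with 8 kDa PEG itself, on the same beads under the same conditions, so no multiplier applies. Ordinary dilution arithmetic gives 240 × 10/20 = 120 mg/mL, a third above onset. He should collect the sediment and redisperse it by diluting well below 90 mg/mL.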